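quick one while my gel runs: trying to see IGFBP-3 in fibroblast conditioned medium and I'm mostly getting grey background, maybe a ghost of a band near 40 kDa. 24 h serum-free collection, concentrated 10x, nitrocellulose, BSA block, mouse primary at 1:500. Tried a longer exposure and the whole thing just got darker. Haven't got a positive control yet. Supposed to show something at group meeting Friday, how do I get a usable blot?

Even grey background most likely means too much antibody, especially secondary, or weak blocking. Longer exposure can't fix that, so clean up the background and load more IGFBP-3. Your ghost is plausible, as it normally runs as a doublet around 40 to 45 kDa.

For the gel that's running, assuming you're using HRP and ECL:

- Check the transfer with Ponceau, then block for an hour in 5% milk in TBS with 0.1% Tween. Milk usually gives less background than BSA.
- Use the primary at 1:1,000 overnight at 4°C, and the secondary at 1:10,000 to 1:20,000 for an hour, both in milk.
- Wash four times for ten minutes in plenty of TBST after each antibody. Keep the membrane wet, and drain excess substrate before imaging.
- Cut off a spare sample lane and omit the primary. If it's still grey, suspect the secondary, block or substrate. If only the full blot is grey, dilute the primary further.

Get a positive control onto the next gel. About 0.5 to 1 µL of human serum will do if your antibody recognises human IGFBP-3, or borrow 10 to 20 ng of recombinant. The unglycosylated E. coli version runs near 30 kDa. Check the datasheet too, because some monoclonals need nonreducing conditions.

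If the control works but your sample is faint, precipitate 1 to 2 mL of medium with 10% TCA and deoxycholate carrier, wash with cold acetone and load the whole pellet. If the sample buffer turns yellow, add a little Tris base. I'd also start a 48 hour collection in a smaller volume today, provided the cells tolerate it. A band near 30 kDa in medium may be a cleavage product, so add protease inhibitors at harvest.

If the control stays blank, try another antibody or an ELISA. For Friday, show the best blot with its Ponceau, and call the band provisional until it lines up with a control.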